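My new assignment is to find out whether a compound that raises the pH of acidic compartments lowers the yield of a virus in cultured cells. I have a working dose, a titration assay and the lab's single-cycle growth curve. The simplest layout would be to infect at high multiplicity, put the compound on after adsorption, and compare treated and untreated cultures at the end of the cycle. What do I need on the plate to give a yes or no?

That layout could give me a yes, but it can't support a general no. For enterovirus D68 in H1HeLa cells, 20 mM ammonium chloride leaves final yield normal when present from the end of adsorption. Started at three hours, in exponential growth, that very dose sharply lowers titer and reduces viral RNA. It isn't established that other drugs or systems behave this way, but I can check mine, and more replicates on one schedule wouldn't do that.

So I need two starting times: just after adsorption, and halfway up the exponential rise on our own curve. Any old late time won't do, since in the D68 system addition at four or five hours has no clear effect on RNA. I'll use one dose, leave it on, and harvest all cultures together. Each schedule gets a drug-free control with the same medium changes.

A bigger titer drop after the later start would tell me that schedule matters here. I'd call it a drug-sensitive window, because timing alone doesn't prove a need for low pH. Both schedules go on the first plate.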